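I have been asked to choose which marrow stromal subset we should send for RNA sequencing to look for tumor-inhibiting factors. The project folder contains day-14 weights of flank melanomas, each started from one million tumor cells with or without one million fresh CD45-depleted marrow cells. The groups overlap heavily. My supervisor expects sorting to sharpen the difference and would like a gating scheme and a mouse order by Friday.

I cannot rank subsets until I have a dose at which the unsorted cells work. Equal numbers sounds reasonable, but this kind of suppression can shrink as the stromal dose grows. It can be plain at one stromal cell per ten tumor cells, marginal at parity, and undetectable at twice the tumor number. If I sort now and inject a million of each fraction, I could discard the very subset we want. I will work in this order.

1. I will lower the stroma to 10⁵ cells before changing anything else. The isolation stays the same, and so do the 10⁶ tumor cells, since cutting those would move the ratio the wrong way.

2. I will order about twelve mice for each of the ratios 0, 0.1, 1, and 2, and weigh tumors at two weeks. The deciding comparison is 0.1 against tumor alone. If space allows, I will add 0.03, because the optimum could be lower.

3. I will include a group given 10⁵ CD45-positive cells with the tumor, to see whether any added cells would do the same.

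4. I will confirm the best ratio with a new preparation. The dose guidance comes from one melanoma model and findings elsewhere are mixed, so I need to see it hold here.

5. Only then will I sort on CD31 and CD105, testing the fractions at the working dose beside unsorted stroma. Cells lacking both markers are my leading candidate, and I expect little from CD31-positive cells.

6. I will send a fraction that reproducibly suppresses growth for sequencing, with an inactive fraction for comparison.

If no ratio works, I will report that we saw no suppression at those doses and advise postponing the sequencing. Friday's mouse order will be for the titration.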